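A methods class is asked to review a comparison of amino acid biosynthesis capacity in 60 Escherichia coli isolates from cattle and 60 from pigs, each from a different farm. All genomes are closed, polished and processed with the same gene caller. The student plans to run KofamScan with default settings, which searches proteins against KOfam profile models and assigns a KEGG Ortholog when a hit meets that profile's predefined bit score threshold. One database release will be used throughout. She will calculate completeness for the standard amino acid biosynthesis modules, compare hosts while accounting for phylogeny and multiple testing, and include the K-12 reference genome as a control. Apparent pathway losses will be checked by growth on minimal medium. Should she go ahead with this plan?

Let's see whether anything here could manufacture a host difference. Broken assemblies and inconsistent gene calling can both make genes disappear, but these genomes are closed, polished and processed identically. Sampling separate farms limits duplication, and the phylogenetic correction addresses a lineage that happens to be common in pigs.

The thresholds deserve a closer look, because a fixed cutoff also rejects real enzymes that score just below it. That matters most for divergent organisms, whereas E. coli biosynthetic enzymes are, as a matter of general knowledge, highly conserved and well characterised. An awkward profile or module definition would probably create the same gap in both hosts. It should also appear in K-12, which makes all twenty amino acids, and so be recognisable as an annotation problem.

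Could the control itself mislead? I know that K-12 carries a frameshift in ilvG, but other isoenzymes cover that step. She is also scoring against module definitions, so its quirks do not become the standard for the other isolates.

The opposite error is more interesting. A profile recognises family resemblance, so it can accept a protein with a disabling substitution or a small truncation. Some auxotrophs could therefore look complete, and testing only apparent losses would miss them. That would matter if she were estimating the frequency of all auxotrophy, but her measure is encoded pathway completeness, for which this is an ordinary limit. The losses she does report will face a direct test on minimal medium, where growth would expose a missed gene or bypass.

Finally, most isolates will probably have nearly every module, leaving little variation between hosts. That makes a null result likely, but it would be a valid answer about these pathways.

None of these possibilities undermines the comparison, and I am confident that the design suits the question. She should go ahead as planned.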